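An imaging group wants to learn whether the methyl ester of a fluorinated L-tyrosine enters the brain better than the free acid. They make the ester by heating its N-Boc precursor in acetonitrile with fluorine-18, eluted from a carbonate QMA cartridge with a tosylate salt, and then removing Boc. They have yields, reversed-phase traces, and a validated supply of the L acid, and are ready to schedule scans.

The stereocenter bears a hydrogen beside a small ester and a Boc-protected nitrogen. Base removes it to give a planar enolate, which reprotonates on either face. If a fraction f of molecules enolizes at least once, enantiomeric excess becomes ee(product) = ee(precursor) × (1 − f).

Two things govern f at a given time and temperature. One is available base. Tosylate exchanges with basic resin anions, so base persists, and aqueous pH suggests more after bicarbonate conditioning than after water alone. The apparently larger factor is how readily the proton leaves. Expect f around four fifths for Boc methyl esters with either tosylate or hydroxide, a quarter or less for Boc tert-butyl esters, and near zero for trityl tert-butyl esters. These are rough guides from sparse evidence.

The scans would therefore confound esterification with stereochemistry. Since the tracer must be a methyl ester, try N-trityl protection, or label the trityl tert-butyl precursor, deprotect, and esterify. Both routes need validation. Separate a racemic reference by chiral HPLC, then determine ee = 100 × (S − R)/(S + R) for starting material and final tracer before scanning.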